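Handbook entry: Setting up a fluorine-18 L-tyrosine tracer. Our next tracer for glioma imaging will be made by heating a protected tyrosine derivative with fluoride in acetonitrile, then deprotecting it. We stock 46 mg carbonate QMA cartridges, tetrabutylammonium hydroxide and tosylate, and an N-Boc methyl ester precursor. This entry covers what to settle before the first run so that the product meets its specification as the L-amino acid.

1. Obtain the N-trityl tert-butyl ester precursor. Heat and base can leave a Boc methyl ester nearly racemic, even with tosylate elution. Boc tert-butyl esters retain most of their enantiomeric excess (ee), and trityl versions can retain essentially all, probably through shielding and a less acidic alpha proton.
2. Rinse the cartridge with 2 mL of water only. Tosylate displaces basic anions from the resin, and bicarbonate conditioning makes the eluate more basic still.
3. Trap the fluoride, wash with 0.5 mL of anhydrous methanol to remove water, and elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
4. Evaporate at 60 °C for 5 minutes under reduced pressure and argon, because methanol hinders labeling. Add precursor in 0.5 mL of anhydrous acetonitrile and try 5 minutes at 85 °C.
5. Resolve a racemic standard by chiral HPLC, then measure ee = 100 × (S − R)/(S + R) for precursor and product, since the protecting group ranking is only a guide. After a large loss, revisit protection before elution.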